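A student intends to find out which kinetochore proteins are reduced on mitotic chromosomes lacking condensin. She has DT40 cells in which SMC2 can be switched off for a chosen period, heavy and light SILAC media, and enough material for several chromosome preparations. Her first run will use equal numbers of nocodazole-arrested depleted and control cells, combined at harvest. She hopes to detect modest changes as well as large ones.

Question 1. What should she examine first in that run, and why?

She should examine the core histone ratios before any normalization. In this system, combining cells at harvest makes depleted chromosomes seem to have lost close to half their histones. Real loss is unlikely, since the recovered chromosomes retain their histone content per DNA and their nucleosome spacing. Fragile chromosomes may be lost during isolation, or each counted cell may supply fewer mitotic chromosomes, but neither explanation is established. The evidence for the effect is limited, which makes her own check worthwhile.

Question 2. If the histones are all low, can she just divide by H4?

No. That alone does not yield interpretable ratios, and the reason is unknown. She must repeat the comparison at equal DNA:

1. Pick a depletion period that leaves at least 80% mitotic cells, even if depletion is partial, to avoid contaminating nuclei.
2. Isolate the heavy and light chromosomes separately in the same way. Pooling three preparations for each works.
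3. Measure each pool's DNA with PicoGreen, combine equal amounts, and handle them together thereafter.
4. Check that the core histones are comparable. If not, recheck the DNA measurement and consider a real change before adopting H4 as the reference. Similar micrococcal nuclease ladders argue against loss, though they report spacing rather than amount.
5. Divide each protein's depleted/control ratio by the H4 ratio.

Question 3. Which changes should she believe?

She should expect selective losses. Most condensin subunits fall by more than three quarters, KIF4A and some kinetochore proteins decline, and topoisomerase II holds steady. Because separate isolations do not share handling errors, a modest difference could come from preparation alone. She should report a small kinetochore change only when it recurs in independent pools.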